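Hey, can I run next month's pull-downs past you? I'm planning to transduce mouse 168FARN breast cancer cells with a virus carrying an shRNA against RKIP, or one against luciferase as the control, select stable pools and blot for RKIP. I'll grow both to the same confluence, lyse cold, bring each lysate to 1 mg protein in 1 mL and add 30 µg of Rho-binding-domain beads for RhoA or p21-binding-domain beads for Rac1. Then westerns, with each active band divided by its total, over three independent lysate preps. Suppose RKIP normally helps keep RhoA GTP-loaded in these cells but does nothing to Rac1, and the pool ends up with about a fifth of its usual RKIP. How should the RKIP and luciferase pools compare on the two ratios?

The comparison depends on the two pools differing only in RKIP, so I'd start with what else separates them. The luciferase hairpin controls for virus, selection and general load on the RNAi machinery, but it doesn't share the RKIP hairpin's off-target effects. Those wouldn't cancel. To reverse or hide your result, though, the hairpin would have to hit a RhoA regulator hard enough, and in the right direction, to offset an 80% loss of RKIP. That's possible, but unlikely for any one sequence. A second hairpin or a resistant RKIP rescue would secure the attribution later, without changing what I'd predict now.

The other question is whether capture losses really cancel between pools. Saturated beads could flatten a difference, but 30 µg of binding-domain fusion protein is roughly a nanomole, against probably a few picomoles of active GTPase in 1 mg of lysate, so capacity is ample. GTP hydrolysis after lysis will cost you some signal, but with cold lysates at equal concentration, processed side by side, it should take a similar fraction from each. Dividing by total also accounts for a modest change in RhoA or Rac1 abundance, and matching confluence removes the obvious difference in cell contacts.

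On your supposition, then, the active-to-total RhoA ratio should be lower in the RKIP knockdown pool than in the luciferase pool, and the Rac1 ratio should be about the same in both. Don't expect RhoA activity to fall to a fifth just because RKIP does, since the remaining RKIP and other inputs will sustain some GTP loading. Expect a partial drop, with its size left for the blots to establish. Your plan is suitable for seeing it as it stands.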